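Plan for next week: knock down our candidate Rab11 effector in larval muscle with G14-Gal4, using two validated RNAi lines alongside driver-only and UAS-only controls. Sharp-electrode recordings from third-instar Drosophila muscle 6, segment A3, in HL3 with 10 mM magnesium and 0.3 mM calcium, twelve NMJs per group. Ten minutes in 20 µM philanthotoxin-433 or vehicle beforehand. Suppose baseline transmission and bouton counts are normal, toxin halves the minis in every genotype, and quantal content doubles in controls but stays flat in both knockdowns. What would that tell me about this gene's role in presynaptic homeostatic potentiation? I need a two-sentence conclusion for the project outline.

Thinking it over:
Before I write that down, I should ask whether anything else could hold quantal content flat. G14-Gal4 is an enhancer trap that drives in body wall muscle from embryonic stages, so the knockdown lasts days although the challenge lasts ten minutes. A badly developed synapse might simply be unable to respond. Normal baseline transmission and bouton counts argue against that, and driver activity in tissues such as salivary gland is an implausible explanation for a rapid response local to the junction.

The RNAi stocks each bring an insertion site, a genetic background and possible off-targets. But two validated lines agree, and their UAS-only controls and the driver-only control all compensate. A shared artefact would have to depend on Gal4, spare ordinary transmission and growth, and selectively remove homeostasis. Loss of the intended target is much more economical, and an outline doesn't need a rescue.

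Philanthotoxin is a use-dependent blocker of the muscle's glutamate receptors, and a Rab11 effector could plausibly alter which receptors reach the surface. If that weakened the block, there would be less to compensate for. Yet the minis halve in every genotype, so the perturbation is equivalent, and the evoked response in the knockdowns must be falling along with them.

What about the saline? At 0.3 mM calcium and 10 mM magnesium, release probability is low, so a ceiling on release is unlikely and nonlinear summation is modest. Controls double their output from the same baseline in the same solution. But physiological calcium is nearer 1.5 mM, and one concentration can't tell me whether potentiation was never induced or merely can't be expressed in low calcium. I couldn't have reasoned this out, but it has been observed experimentally that a complete block after muscle knockdown can vanish at 1.5 mM. The evidence covers few genes and the cause is unknown, so mine needs testing.

I'll follow a hit with voltage-clamp recordings at 1.5 mM, including preparations given toxin at 0.3 mM and switched just before recording, to separate induction from expression. For now I'll write: "Knocking down this gene in muscle abolishes rapid homeostatic compensation at 0.3 mM calcium. Induction may still be intact, and a requirement at physiological calcium awaits retesting at 1.5 mM."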